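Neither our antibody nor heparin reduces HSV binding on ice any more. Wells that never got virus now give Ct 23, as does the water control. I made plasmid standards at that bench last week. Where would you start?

Start with plasmid contamination of the qPCR. Ct 23 in water is a large background that could hide any reduction in binding, and last week's standards are the likeliest source, followed by amplicon carryover. You cannot judge the antibody or heparin from these runs.

At a different bench, with clean pipettes and filter tips, run several water controls using unopened water, master mix and freshly made primers and probe. Alongside, swap in each old reagent singly, and include an extraction blank. Similar Cts across the negatives suggest a shared reagent, and primer stocks may be affected too. A PCR for the plasmid backbone or vector-insert junction can confirm the source, though master mixes can carry trace backbone DNA. If you use SYBR, check the melt curve for primer dimers.

Discard the opened reagents, and clean the bench, racks and pipettes with fresh 10% bleach for ten minutes, followed by water. Ethanol will not destroy DNA, and UNG will not remove plasmid. From now on, dilute standards elsewhere and add them last.

If the background persists, switch to an HSV target absent from the plasmid, which may also rescue your existing extracts. Once the blanks are negative or at least ten cycles later than virus-only wells, repeat with just virus, with and without about 100 µg/ml heparin, before spending more antibody.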